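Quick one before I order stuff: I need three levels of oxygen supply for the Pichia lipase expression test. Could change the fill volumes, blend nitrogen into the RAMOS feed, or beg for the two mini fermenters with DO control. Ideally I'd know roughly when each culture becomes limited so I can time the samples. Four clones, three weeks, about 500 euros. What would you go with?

I'd vary the fill volume in the RAMOS. It costs almost nothing, and on air each oxygen transfer curve flattens sharply when that culture becomes limited.

Try 10, 25 and 50 mL in 250 mL flasks at 300 rpm and a 50 mm throw. Four clones at three levels in duplicate fit into three eight-flask runs. Sample from matching ordinary flasks before the plateau, just after it starts and at harvest. Weigh them to correct for evaporation, and spend the money on well-buffered medium and lipase assays.

Nitrogen blending is better if evaporation or methanol loss must be equal across treatments, but usually gives one level per run. At only a few percent oxygen, the curve may also round off over hours, probably in part because headspace oxygen falls as uptake rises, so time samples from the first slowing. Save the fermenters for confirming your best clone at a fixed DO.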